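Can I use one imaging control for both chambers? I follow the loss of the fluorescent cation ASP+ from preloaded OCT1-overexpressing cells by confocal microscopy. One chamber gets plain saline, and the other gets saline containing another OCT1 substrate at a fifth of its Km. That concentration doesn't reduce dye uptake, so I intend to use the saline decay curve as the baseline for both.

Your shared baseline could underestimate the remaining dye about twofold within two minutes. An added OCT1 substrate can slow export even when it occupies few outward-facing sites and leaves uptake uninhibited, possibly because it builds up inside.

Give each solution its own curve. Image from time zero, every few seconds initially, through ten minutes. Subtract background, normalize to starting fluorescence, and divide the substrate trace by the saline trace. Ratios above one suggest inhibited efflux. Include empty-vector cells and match illumination. Evidence across pairs is thin, so yours might instead speed release or leave it unchanged.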